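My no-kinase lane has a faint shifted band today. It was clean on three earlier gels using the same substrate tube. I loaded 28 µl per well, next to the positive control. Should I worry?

Probably not. The likeliest explanation is a little spillover from the positive control, since 28 µl is near or above the capacity of many mini-gel wells and the same substrate was clean three times. I'd rerun it before using that gel in a figure, though.

These are the causes worth considering, in order:

1. Sample crossed over during loading, either over the top or through a torn well divider. The faint band would line up exactly with the positive control's shifted band and may be stronger on the side facing it. Load 15 to 20 µl slowly with a gel-loading tip, and leave a lane of 1x sample buffer between the two.
2. A trace of kinase got into today's no-kinase reaction, from a tip or a shared mix. Set up and cap that tube first, add kinase to the others last, and change tips every time.
3. A shared reagent or the substrate tube has picked up kinase since the last gel. This is less likely, and fresh aliquots will cure it.

The quickest check is one gel with whatever remains of today's no-kinase sample, a freshly made no-kinase reaction, and substrate straight from the tube, all well away from the positive control. If all three are clean, it was spillover. If only today's sample has the band, that reaction was contaminated. If the fresh reaction has it too but the untreated substrate doesn't, replace the buffer and ATP and try another substrate aliquot. If even the untreated substrate shows it, the stock has changed, so move to a new tube. Should you have no sample left, a clean fresh reaction is enough to carry on.

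Today's strong shifts are still believable, but don't trust or quantify faint ones, because other wells may have spilled as well. If you need all 28 µl for signal, use a 1.5 mm gel or a wider comb, or cut the volume with more concentrated sample buffer.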